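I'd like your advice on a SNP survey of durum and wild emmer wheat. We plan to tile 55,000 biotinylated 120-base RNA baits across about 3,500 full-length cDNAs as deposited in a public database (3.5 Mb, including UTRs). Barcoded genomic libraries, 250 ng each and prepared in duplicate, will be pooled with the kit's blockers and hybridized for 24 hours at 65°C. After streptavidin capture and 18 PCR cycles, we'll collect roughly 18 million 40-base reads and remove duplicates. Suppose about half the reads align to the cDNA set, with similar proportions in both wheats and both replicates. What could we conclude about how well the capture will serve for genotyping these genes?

Baits capture any sufficiently similar DNA, and tetraploid wheat's roughly 10 Gb genome is about 80% repeats. Unmasked cDNAs, especially their UTRs, probably include transposon fragments, which standard blockers may not suppress. One 300-base repeat with 10,000 copies supplies 3 Mb, rivalling your whole target. Those reads would count as aligned, reproducibly, in both wheats.

So 50% alignment cannot establish that the capture will serve for genotyping. The implied depth of roughly 100-fold, shared among libraries and homoeologues, could conceal a few huge pile-ups and thinly covered genes. Mask repeats before ordering baits, then judge a pilot by the fraction of nonrepetitive bases reaching about 20-fold deduplicated coverage per sample.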